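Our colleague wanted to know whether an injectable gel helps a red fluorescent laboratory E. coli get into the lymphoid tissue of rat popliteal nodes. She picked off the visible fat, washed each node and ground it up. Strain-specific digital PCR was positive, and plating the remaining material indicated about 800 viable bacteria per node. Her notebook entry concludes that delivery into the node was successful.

Her work shows that viable bacteria arrived at the node or something attached to it. The conclusion about entry goes further than that. Washed nodes retain their capsule and stubs of lymphatic vessels, where drained bacteria can lodge in numbers sufficient to explain her plates. Agreement with PCR offers no reassurance about position, since both assays sampled the same mixture.

She should repeat the dosing, with some rats assigned to culture and others to histology. The histology nodes should keep their adjacent tissue and be fixed, frozen and cut lengthwise at 10 µm at several depths. After staining B-cell zones, T-cell zones and nuclei, she should image every section from edge to edge at about 40×, using rats given unlabeled bacteria to judge background.

The essential output is a table for each rat that places every intact bacterium in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Bacteria in the lymphocyte zones, together with growth on plates, would support live delivery on that day. Until then, her entry should say only that they drained to the node.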